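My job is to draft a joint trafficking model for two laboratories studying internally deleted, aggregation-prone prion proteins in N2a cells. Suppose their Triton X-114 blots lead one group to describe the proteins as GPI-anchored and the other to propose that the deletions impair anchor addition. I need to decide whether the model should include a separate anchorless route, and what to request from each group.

Both groups could be looking at the same behaviour. Some prion mutants in these cells carry anchors yet leave a sizeable minority in the aqueous phase, so that band cannot justify an anchorless route.

I will request one shared procedure. They should mix 120 µL of lysate in 2% Triton X-114 with an equal volume of 6 M guanidine hydrochloride for 45 minutes at room temperature, then add 150 µL of 2% and 1,000 µL of 0.1% buffer. Crucially, they must separate at 37°C and throw away the aqueous phase. Anyone adding the phospholipase PIPLC earlier, at about 0.5 M guanidine, would see no cleavage and might wrongly infer no anchor.

The detergent phase should clear on ice with 550 µL of 0.1% buffer. Paired samples get 8 U PIPLC or none for 2.5 hours at room temperature, followed by separation and blotting alongside an endogenous anchored control.

Enzyme-dependent loss from detergent shows anchorage, though not of every molecule. I will draw the anchored route if they see that loss, and add an anchorless one only on independent evidence.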